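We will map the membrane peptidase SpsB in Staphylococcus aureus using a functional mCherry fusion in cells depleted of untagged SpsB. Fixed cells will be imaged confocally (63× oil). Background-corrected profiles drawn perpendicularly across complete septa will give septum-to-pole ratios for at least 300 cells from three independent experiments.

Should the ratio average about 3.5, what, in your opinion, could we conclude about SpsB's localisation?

A ratio of about 3.5 would support the conclusion that SpsB is enriched in the septal membrane, at roughly 1.75 times its density at the pole, while also being present in the peripheral membrane.

The main question is how much of that brightness comes from geometry. A complete septum has two membranes separated by only tens of nanometres, well below confocal resolution, whereas the pole has one. An evenly distributed protein should therefore give a ratio near 2. The flat septum and curved pole also fill the focal volume somewhat differently, which could lift that baseline a little, but hardly to 3.5. Geometry would be a sufficient explanation for a ratio around 2, but the proposed value leaves a substantial excess.

The design suits this comparison. Restricting measurements to complete septa keeps the two-membrane baseline consistent, perpendicular profiles give comparable peak intensities, and background correction prevents an offset from distorting the ratio. Taking the ratio within each cell cancels differences in expression between cells. The fusion is functional and has little untagged SpsB to compete with, so it is a reasonable reporter of the enzyme's position. At least 300 cells across three experiments should readily distinguish 3.5 from about 2.

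The result should be reported as a 3.5-fold intensity ratio, corresponding to a little under twofold septal enrichment per unit of membrane.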